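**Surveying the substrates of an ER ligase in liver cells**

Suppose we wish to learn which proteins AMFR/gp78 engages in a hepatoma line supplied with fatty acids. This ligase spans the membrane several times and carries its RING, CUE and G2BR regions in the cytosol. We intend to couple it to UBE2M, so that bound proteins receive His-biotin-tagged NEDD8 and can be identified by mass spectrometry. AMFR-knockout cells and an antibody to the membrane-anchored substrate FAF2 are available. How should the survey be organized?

The most consequential choice is how much of the ligase goes into the fusion, which is called a NEDDylator. Deleting only the RING seems sensible, since the membrane region should preserve location and substrate contacts. Yet this AMFR fusion, although expressed, labels poorly and does not detectably modify FAF2. Short fusions carrying CUE or CUE+G2BR give more labeling and do modify FAF2. Reaching a membrane substrate thus does not always require a membrane anchor. The cause of the difference is unknown.

The work proceeds in six steps.

1. Construct CUE and CUE+G2BR fusions together with the full RING deletion.
2. Transfect them in parallel into the knockout cells with tagged NEDD8. Use unfused AMFR as the baseline, and add unfused UBE2M and a binding-defective fusion to measure labeling unrelated to binding.
3. Blot for each fusion, total NEDD8 conjugates and modified FAF2. A construct passes if it increases the conjugates and also modifies FAF2. An increase alone may reflect background or the absence of the substrate's binding site.
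4. Screen two passing constructs where possible, purifying on nickel and then streptavidin. The length of a hit list is no guide to specificity, and CUE, which binds ubiquitin, might collect ubiquitinated proteins broadly.
5. Search the lists for established partners such as FAF2 and BAG6. Exclude AMFR, whose peptides probably derive from the fusion.
6. Confirm new candidates by endogenous co-immunoprecipitation, binding between purified proteins, and denaturing ubiquitination assays with and without AMFR overexpression. AMFR lacking its membrane region serves for the binding test.

The advantage of short fusions is qualitative and is based on one ligase and one benchmark substrate. It is not established for other ligases or for substrates recognized within the bilayer. For this survey, therefore, build all three fusions at the outset, screen those that meet both criteria, and redesign if none does.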